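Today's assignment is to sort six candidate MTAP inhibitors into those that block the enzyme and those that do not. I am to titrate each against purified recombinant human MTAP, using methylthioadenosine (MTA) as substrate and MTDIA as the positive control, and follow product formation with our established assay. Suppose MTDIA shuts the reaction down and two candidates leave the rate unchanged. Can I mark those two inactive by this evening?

Yes, I can. A quick negative misleads in cell growth assays, where prostate lines given MTDIA and MTA look resistant for four to six days and respond by day 12. My wells contain purified enzyme. Whether that lag comes from cells making more MTAP, dividing slowly or drawing on stored polyamines, it requires living cells, and I am measuring catalysis directly.

I will run the usual titrations, divide each rate by the vehicle rate, and record candidates with flat curves as inactive against MTAP over the tested range.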